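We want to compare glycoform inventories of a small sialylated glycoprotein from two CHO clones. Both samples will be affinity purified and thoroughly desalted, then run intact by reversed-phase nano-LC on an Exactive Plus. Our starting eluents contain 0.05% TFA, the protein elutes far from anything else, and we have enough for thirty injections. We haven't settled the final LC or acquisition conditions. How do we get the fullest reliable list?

Most people would worry first about sodium adducts from the culture medium, but your desalting deals with that source.

The eluent, however, supplies its own binding partner after all the cleanup is over. Because such binding is noncovalent, it seems that any strong activation setting must break it. In fact, a setting's size doesn't tell you how much energy reaches the ions at that point in the instrument. If TFA stays attached, your rare glycoforms will lose intensity while satellites of abundant ones pose as extra entries, and you could mistake either effect for a difference between clones.

On the Exactive Plus, don't count on in-source CID, which can leave about 30% adducts whether it is off or at 100 V. All Ion Fragmentation (AIF) at the minimum 10 eV leaves about 3%. More effective energy transfer in the collision cell is the probable explanation, and the figures come from limited evidence.

Since you have separation to spare, use AIF at 10 eV and switch wholly to 0.05% difluoroacetic acid. That combination leaves adducts mostly undetectable, whereas halving TFA or mixing the two acids doesn't remove them. Reselect your charge states, which will move up by about one, and compare AIF on and off for increased sialic acid loss at 291.095 Da. Then list only glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, such as 10,000, in all three replicate runs.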